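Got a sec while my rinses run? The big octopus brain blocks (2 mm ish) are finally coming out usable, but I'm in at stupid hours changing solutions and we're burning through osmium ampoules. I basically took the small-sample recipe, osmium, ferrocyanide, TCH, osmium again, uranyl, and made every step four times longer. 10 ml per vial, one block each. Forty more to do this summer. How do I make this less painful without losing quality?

I'd cut the volume, batch the blocks and move the long steps overnight. A 2 mm cube is only 8 µl, so 10 ml is very generous.

1. Use 2 to 3 ml of osmium per block at the same concentration, in small, tightly capped vials with gentle agitation. That saves at least 70%. Keep the rinses large.
2. On day one, start osmium late in the afternoon and leave it overnight at 4 °C in sealed secondary containment.
3. On day two, give ferrocyanide its current time, rinse, and hold in cold buffer overnight.
4. On day three, rinse into water, do TCH, rinse thoroughly, and leave in the second osmium overnight at 4 °C. Don't stretch TCH, which risks bubbles and cracks.
5. On day four, rinse and leave in cold uranyl overnight, ready to dehydrate on Friday.

Before committing all forty, try two blocks with just the smaller volume and two with the new schedule too. Cut through their centres and compare membranes by EM with a good existing block. If both pairs have pale cores, go up to 5 ml. If only the cold pair does, add a few hours of osmium at room temperature.

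If ferrocyanide won't fit your working day, 17 to 22 hours at room temperature followed by more osmium can work in 2 mm mammalian brain. Try it on spare octopus blocks first and check for a pale or crumbling rim, since long baths can strip osmium from the surface.

Then run batches of eight to ten, sized to use whole ampoules. Mesh-bottomed baskets make the rinses much quicker.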